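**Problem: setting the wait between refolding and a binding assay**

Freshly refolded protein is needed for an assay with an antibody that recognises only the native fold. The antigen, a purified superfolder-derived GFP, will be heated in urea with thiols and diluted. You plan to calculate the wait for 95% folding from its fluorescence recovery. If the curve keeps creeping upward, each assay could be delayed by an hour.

**Cause:** In this GFP, roughly 10–20% of the recovery follows the rate of chromophore maturation. Counting that as folding probably inflates your wait.

**Action:**
1. Heat a parallel aliquot, at 5 µM, with 5 mM dithionite added to reduce the chromophore.
2. Dilute both samples 100-fold into aerated buffer and record for two hours, or longer if still rising.
3. Fit the reduced aliquot to F = A[1 − exp(−kt)] and the other to two or three freely fitted terms.
4. If the slowest rate matches k and stands apart, report it as probable maturation and calculate your wait from the faster phases.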